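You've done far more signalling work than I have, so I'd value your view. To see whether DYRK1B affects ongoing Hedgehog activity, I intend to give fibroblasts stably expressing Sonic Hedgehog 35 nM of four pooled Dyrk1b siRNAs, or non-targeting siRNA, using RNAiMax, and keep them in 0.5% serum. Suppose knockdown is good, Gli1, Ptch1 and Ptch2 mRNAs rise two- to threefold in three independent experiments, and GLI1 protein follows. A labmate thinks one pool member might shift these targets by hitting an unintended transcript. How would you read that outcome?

I'd start with what your labmate's idea requires. An siRNA can repress unintended transcripts through its seed sequence, and a non-targeting control doesn't share that seed. Repeating the experiment would reproduce such an effect, and Gli1, Ptch1, Ptch2 and GLI1 protein all report the same pathway. Their agreement convinces me that Hedgehog output rose, but it doesn't identify the transcript responsible.

So how readily could a stray hit do this? Each duplex is at about 9 nM, which can still cause seed effects, although pooling dilutes each seed while all four act on Dyrk1b. Most such effects are modest, and here one would have to double or triple the output of a pathway already driven by ligand. That would probably take substantial depletion of a brake such as Sufu, or several smaller hits acting together. It is possible, but nothing you describe points to it, whereas you know that Dyrk1b is well depleted and that it belongs to a kinase family that regulates GLI activity.

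I also wonder whether knockdown could change cell density or quiescence, and with them ciliation. However, both arms share the transfection reagent and low serum, and losing a kinase that supports quiescence should, if anything, reduce ciliation and signalling. That makes it a poor explanation for an increase.

I'd therefore read the outcome as evidence that DYRK1B restrains ongoing Hedgehog signalling in these fibroblasts, with knockdown raising target expression two- to threefold. An off-target effect is the less likely explanation. Before making a firm gene-specific claim, I'd test the four duplexes separately, expecting at least two to raise Gli1 in step with their knockdown. If only one did so despite comparable knockdown by the others, I'd side with your labmate.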